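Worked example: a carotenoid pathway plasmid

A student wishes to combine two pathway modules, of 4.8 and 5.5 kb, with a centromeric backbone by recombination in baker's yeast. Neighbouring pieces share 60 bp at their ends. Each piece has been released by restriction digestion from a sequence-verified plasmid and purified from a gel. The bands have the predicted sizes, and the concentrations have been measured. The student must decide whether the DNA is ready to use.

Transform the pieces as they are, using about 50 fmol of each. Extra testing of fragment ends is warranted when long pieces are made by PCR with overlaps supplied by the primers, since such products may be incomplete at their tips without migrating differently. These pieces, however, were cut from verified plasmids. Their overlaps were already present in the cloned DNA, and the cut sites define where they stop. Size and concentration are therefore adequate checks. Select for the backbone marker and confirm the junctions in several colonies as usual.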